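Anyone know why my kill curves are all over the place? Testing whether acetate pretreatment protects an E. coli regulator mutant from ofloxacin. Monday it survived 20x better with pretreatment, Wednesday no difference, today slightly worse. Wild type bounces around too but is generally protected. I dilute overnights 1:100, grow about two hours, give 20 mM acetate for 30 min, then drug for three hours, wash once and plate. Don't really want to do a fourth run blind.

My best bet is growth state, since ofloxacin survival depends heavily on culture density and leftover stationary cells. In order, I'd fix these:

1. Two hours gives different densities on different days. Use 16-hour overnights, dilute 1:1,000 and split each culture at OD600 0.2 for pretreatment.
2. Acetate uptake depends on pH. Use sodium acetate, medium buffered to pH 7 with 50 mM MOPS, and a 20 mM NaCl control.
3. Leftover drug can suppress colonies on low dilutions. Wash twice and recount at 48 hours.

Next run, deliberately start both strains at OD 0.2 and 0.5, plating just before drug and at 1, 3 and 5 hours. Normalise each arm to its own starting count. If protection tracks OD, that's your answer. If it still wanders, run three independent colonies on one day.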